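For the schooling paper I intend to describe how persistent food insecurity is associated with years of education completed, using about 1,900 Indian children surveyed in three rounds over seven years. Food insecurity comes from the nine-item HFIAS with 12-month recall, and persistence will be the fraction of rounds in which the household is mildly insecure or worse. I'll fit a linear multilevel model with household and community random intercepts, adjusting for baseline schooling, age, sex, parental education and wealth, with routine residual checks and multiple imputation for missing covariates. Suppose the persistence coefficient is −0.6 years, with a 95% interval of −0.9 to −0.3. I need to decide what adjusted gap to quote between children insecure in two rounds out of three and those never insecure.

I will quote an adjusted gap of 0.4 fewer years of completed schooling, with a 95% interval of 0.2 to 0.6 fewer years, for children insecure in two of three rounds compared with those never insecure.

Persistence runs from zero to one, so the coefficient of −0.6 compares children insecure in every round with those insecure in none. The contrast I want covers two-thirds of that range, giving −0.6 × 2/3 = −0.4. Because this is a fixed multiple of one coefficient, the interval scales in the same way, from −0.9 × 2/3 = −0.6 to −0.3 × 2/3 = −0.2. The covariates are held equal and the random intercepts do not alter the calculation.

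Could the association simply be a product of how I coded the answers? The mild-or-worse threshold is a standard HFIAS boundary, applied identically in each round and without reference to schooling. Pooling mild with severe insecurity loses detail about severity, but it does not manufacture a relationship with education. Dividing the count of insecure rounds by three only changes the units: entering the count itself would give −0.2 years per round and the same two-round gap. The model does treat each additional round as an equal step, and my routine residual checks would reveal a substantial departure from that. The coding therefore defines what the estimate describes, and gives me no reason to change it.

The sentence for the paper will read: “Children whose households were at least mildly food insecure in two of three survey rounds had completed an estimated 0.4 fewer years of schooling (95% CI 0.2 to 0.6) than children whose households were food secure in all three, after adjustment for baseline schooling, age, sex, parental education and wealth.”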